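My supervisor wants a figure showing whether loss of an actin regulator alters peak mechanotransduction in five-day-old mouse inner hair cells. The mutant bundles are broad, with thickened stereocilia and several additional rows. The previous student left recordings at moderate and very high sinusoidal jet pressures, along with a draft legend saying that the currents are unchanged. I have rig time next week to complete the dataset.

Calling these currents unchanged could conceal a real increase. Moderate pressure may miss rows in such bundles, while high pressure can separate them and destroy transduction. I'll record both groups again using two equal, nondamaging bursts with an excitatory step between them, cautiously enlarging only the step until the second response levels off. I'll report the peak-to-peak currents, I1 and I2, and I2/I1. Ratios exceeding one suggest current that the sinusoid left unrecruited. The approach has little validation, so I'll check that repetition alone gives no gain.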